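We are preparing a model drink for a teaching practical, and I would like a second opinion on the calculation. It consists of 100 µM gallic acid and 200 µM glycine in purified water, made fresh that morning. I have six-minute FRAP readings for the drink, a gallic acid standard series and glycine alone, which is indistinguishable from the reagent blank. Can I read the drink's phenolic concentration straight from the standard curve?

Subtract the reagent blank and use your gallic acid curve as planned. Fit the blank-corrected standards to a straight line, then calculate concentration as (corrected absorbance − intercept)/slope, multiplied by any dilution made before the assay.

The time to distrust this calculation is when a phenol shares its solution with a small thiol, such as cysteine or glutathione. Two moles of thiol per mole of phenol can then give about twice the expected FRAP colour, sometimes much more, even though the thiol alone barely registers. Such samples need mercury(II) masking to isolate the phenolics, or the copper-based CUPRAC assay for an additive total.

Your amino acid is glycine, which contains no sulfur, and nothing else in the recipe supplies a thiol. That composition rules out the interference, so there is no reason to introduce mercury or change assays.

Have the students run replicates, keep their readings within the standard range, and use the same timing and temperature throughout. They can report the result directly as gallic acid concentration.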